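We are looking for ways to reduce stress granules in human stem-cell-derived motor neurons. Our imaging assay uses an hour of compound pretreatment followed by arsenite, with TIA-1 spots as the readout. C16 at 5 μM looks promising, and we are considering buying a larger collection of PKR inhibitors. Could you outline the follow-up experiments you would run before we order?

Ordering now could commit you to the wrong target. At your dose and timing, C16 can remove most granules without weakening eIF2α phosphorylation. Much like actinomycin D, it causes HuR and TIA-1 to accumulate outside the nucleus, possibly keeping released mRNA from condensing. This is correlative evidence from a rat kidney line, so test it directly in your neurons.

Put your main effort into HuR localization. Stain compound and vehicle wells, both resting and stressed, and record mean nuclear intensity divided by mean cytoplasmic intensity for each cell body. Flag any compound that brings this below vehicle.

Change the granule marker as well, since rising cytoplasmic TIA-1 distorts spot detection. Stain native YB-1, avoiding overexpression, which itself inhibits assembly. Subtract surrounding cytoplasmic intensity from mean granule intensity and multiply by total granule area.

Then titrate concentration and preincubation time, plotting that score against the HuR ratio. Do not presume that lower doses are free of the effect. PKR becomes a credible target if granules decline after genetic depletion, or under verified inhibition that leaves HuR in place. Measure phospho-eIF2α alongside, because an unchanged level in granule-free neurons points to a downstream or parallel block.

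Next, provoke granules with puromycin (2.5 μg/ml) and VER-155008 (10 μM), with and without C16. Withdraw C16 while keeping both stressors present, and watch whether nuclear HuR and granules recover together. About an hour is a reasonable starting expectation.

Finally, test the need for a nucleus, using a sturdier adherent line if neurons detach. After an hour in 1 μM cytochalasin D, centrifuge coverslips inverted at 8,000 × g and 34°C for 25 minutes. Rinse, allow an hour's recovery, and compare neighboring cells with and without nuclei under drug and stress. Include actinomycin D, which should suppress granules only in intact cells. Whether C16 behaves likewise remains open.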